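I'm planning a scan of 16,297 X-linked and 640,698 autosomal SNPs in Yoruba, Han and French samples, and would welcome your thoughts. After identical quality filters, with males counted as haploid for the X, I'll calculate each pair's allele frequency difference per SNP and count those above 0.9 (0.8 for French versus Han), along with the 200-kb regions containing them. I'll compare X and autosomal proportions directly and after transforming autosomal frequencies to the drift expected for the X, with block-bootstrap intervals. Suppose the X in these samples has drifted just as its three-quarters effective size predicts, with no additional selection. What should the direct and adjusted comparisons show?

With three-quarters the effective size, your X accumulates drift about a third faster. As a rough guide, an autosomal Fst of 0.15 becomes 0.19, and 0.10 becomes 0.13. Your thresholds lie far out in the tail, where that modest widening can multiply the proportion of SNPs severalfold.

One question is whether raw frequency differences could manufacture an excess that Fst would not. They do depend on starting frequencies, but a difference above 0.9 requires near fixation of opposite alleles, which also means very high Fst. The two measures will pick largely the same extreme SNPs, and both respond to extra drift. The X and autosomal frequency spectra would have to differ substantially beyond that drift to overturn the comparison, so I wouldn't change the statistic.

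Haploid males also leave you fewer sampled X chromosomes, which adds noise to the tail. With dozens of chromosomes per population, that added variance is small beside the extra drift, so it could leave a slight residual excess but shouldn't dominate.

SNP density matters more for the region counts. You have roughly 20 SNPs per 200 kb on the X against 45 on the autosomes, giving each X window fewer chances of a hit. This can dampen its regional enrichment, so thin the autosomes to match for that comparison. The per-SNP proportions are unaffected.

The direct comparison should therefore show a higher proportion of extreme SNPs on the X, plausibly severalfold, and generally a higher proportion of regions. After adjustment, the autosomal tail should rise to about the X level, with ratios compatible with one within the bootstrap intervals. Expect the clearest pattern in the Yoruba comparisons, while French versus Han may yield too few hits to be informative. A direct excess that disappears on adjustment is just what drift alone predicts.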